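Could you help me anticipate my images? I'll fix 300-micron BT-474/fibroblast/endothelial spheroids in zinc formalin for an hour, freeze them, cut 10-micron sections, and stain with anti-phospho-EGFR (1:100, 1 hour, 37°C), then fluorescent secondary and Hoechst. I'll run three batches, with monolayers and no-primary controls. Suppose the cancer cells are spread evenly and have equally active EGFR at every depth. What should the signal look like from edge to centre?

The main thing that could create a false bright rim is reagent failing to reach the centre. That matters in whole-mount staining, but you're cutting before you stain. Core and edge are equally exposed on a 10-micron section, so an hour at 37°C gives the antibody comparable access to both.

Fixation does happen in the intact spheroid, and phosphotyrosine can be lost while cells await fixative. However, formaldehyde should diffuse 150 microns in roughly a minute or a few. Crosslinking takes longer, but proceeds throughout the spheroid for nearly the whole hour, and zinc tends to inhibit tyrosine phosphatases. A strong gradient would need a much longer lag at the centre than is likely here. Fix promptly, since delays could weaken the signal overall.

You should therefore see roughly level phospho-EGFR signal per cancer cell from edge to centre, mainly at membranes with some internal puncta. It will look patchy where dimmer fibroblasts and endothelial cells intervene, with Hoechst-stained nuclei throughout and little signal in the no-primary controls. Compare sections through the equator, since glancing cuts contain only outer cells. A reproducible ring several cells deep would be unexpected under your assumptions and would suggest that activation really varies with depth.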